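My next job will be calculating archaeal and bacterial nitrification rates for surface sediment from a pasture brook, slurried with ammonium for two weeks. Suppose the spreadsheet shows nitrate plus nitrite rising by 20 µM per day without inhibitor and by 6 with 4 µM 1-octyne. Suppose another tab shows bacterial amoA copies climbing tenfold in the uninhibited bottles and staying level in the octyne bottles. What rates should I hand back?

Octyne exaggerates the archaeal share when bacteria keep growing through it, as they do in ammonium-fed slurries of shallow agricultural stream sediment. That makes the second tab the one I need. Here the bacteria multiply without octyne and fail to multiply with it, so the incubation is long enough to reveal growth and the inhibitor stops it. I can use the ordinary subtraction, which as always doesn't separate out comammox. I'll hand back 6 µM per day for archaea and 20 − 6 = 14 µM per day for bacteria.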